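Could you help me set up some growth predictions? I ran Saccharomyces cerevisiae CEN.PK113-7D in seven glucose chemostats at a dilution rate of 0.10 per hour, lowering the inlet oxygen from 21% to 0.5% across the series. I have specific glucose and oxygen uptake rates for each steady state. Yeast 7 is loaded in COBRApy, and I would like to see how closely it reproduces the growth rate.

Your leanest gas mixtures give high glucose-to-oxygen uptake ratios. There, Yeast 7 overpredicts growth even with both uptakes constrained, because it exploits a loop through an unsupported mitochondrial aspartate transporter.

Fix r_1714 (glucose) and r_1992 (oxygen) at your measured rates, entered as negatives. For all seven chemostats, set `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. Maximize growth with and without this block, and plot predicted minus measured growth against the ratio.

If an excess persists at high ratios, hold growth at its optimum, minimize total absolute flux, and trace surviving loops before touching ATP maintenance.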